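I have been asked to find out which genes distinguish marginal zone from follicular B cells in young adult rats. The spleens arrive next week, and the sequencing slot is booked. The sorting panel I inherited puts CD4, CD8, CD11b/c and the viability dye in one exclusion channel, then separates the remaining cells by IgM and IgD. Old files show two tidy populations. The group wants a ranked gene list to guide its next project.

CD4 is in the exclusion channel, and these are rats. That would be harmless for mouse B cells, but most rat marginal zone B cells are CD4-positive, nearly half about as bright as T cells. I could discard half or more of them while keeping the follicular cells. My gene list would then describe a CD4-low remnant, and the plots would look tidy anyway. Deeper sequencing cannot restore cells I never collected.

First, I will drop CD4 from the channel and from any bead enrichment. CD3 or TCRαβ will exclude T cells, and CD11b/c will handle myeloid cells.

Second, I will sort on positive B-cell markers to leave out remaining contaminants. I can define marginal zone cells as CD45RA-positive and HIS57-bright, or as IgM-high and IgD-low. High CD1d alone will not do, since macrophages and dendritic cells are just as bright.

Third, I will try each exclusion antibody on unseparated splenocytes, viewing the two B-cell subsets separately. Anything that stains either one goes.

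Fourth, I will put CD4 in its own channel during that pilot. If the B-cell signal looks suspicious, I will repeat with both OX-35 and OX-38, under both marginal zone definitions, after gating out CD11b/c-positive and OX-62-positive cells.

Fifth, I will calculate recovery for each subset as absolute cells out divided by absolute cells in, taking the input count before any exclusion gate. Much poorer marginal zone recovery would tell me that I am still losing cells selectively, however pure the tubes are.

The pilot matters because the expected loss rests on staining in young adults of two inbred strains, and ours may differ. I also will not use Cd4 reads as a test of the sort, since transcription and function in these cells are unsettled. Once the recoveries agree, I can make the libraries.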